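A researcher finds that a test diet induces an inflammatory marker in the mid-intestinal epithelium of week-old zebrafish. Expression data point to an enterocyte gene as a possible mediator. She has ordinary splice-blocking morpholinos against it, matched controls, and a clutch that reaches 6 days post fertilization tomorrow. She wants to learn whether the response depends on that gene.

**How should she deliver the oligo?**

She should add it to the fish water tomorrow at 20 µM, or 20 nmol per millilitre. After 24 hours she gives the diet, keeping the morpholino present throughout. Siblings receive control oligo. Injecting a fresh clutch would serve poorly, because the effect largely fades within a week.

**Why does she need neither gavage nor a cell-penetrating conjugate?**

Specialized mid-intestinal enterocytes engulf swallowed fluid by pinocytosis. Plain morpholinos are often assumed to remain in endosomes, but in these cells enough reaches the RNA for partial, functionally useful knockdown. She should not expect this in the anterior gut or other organs.

**How can she tell whether it worked?**

Support for soaking is limited, so she must measure her own knockdown. Whole-larva RNA would dilute the effect. Instead, she should use fluorescein-tagged oligo, pool 50–100 dissected intestines, sort the fluorescent cells, and compare them with tagged-control cells by quantitative RT-PCR. An independent oligo should reproduce any phenotype, and fluorescent microspheres in the food will reveal altered intake or transit.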